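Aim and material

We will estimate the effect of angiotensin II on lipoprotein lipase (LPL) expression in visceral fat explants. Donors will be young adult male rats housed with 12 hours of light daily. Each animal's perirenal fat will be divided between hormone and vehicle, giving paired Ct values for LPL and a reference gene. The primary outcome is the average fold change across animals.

Sampling requirements

The primary analysis will use tissue collected at, or shortly after, six hours from lights-on (ZT6), with chow available until euthanasia. Both conditions will be logged for every donor. Fasting can erase suppression, but feeding does not guarantee it, since fat responds at ZT6 and lights-off yet shows no detectable response at lights-on or mid-dark. This pattern follows the abundance of phospholipase C β4 (PLCβ4). Pairing cannot rescue an early harvest, because both portions inherit the donor's state.

Estimation

We will calculate each rat's ΔΔCt as (LPL Ct − reference Ct) with hormone minus the same difference with vehicle, and report 2^(−mean ΔΔCt) with a confidence interval.

Checks

Because ZT6 is a thinly supported default, a pilot will directly compare ΔΔCt at ZT0 and ZT6. Its variability will set the number of donors. Before interpreting a null result, we will review the collection and feeding logs and measure PLCβ4 protein in tissue frozen at dissection.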